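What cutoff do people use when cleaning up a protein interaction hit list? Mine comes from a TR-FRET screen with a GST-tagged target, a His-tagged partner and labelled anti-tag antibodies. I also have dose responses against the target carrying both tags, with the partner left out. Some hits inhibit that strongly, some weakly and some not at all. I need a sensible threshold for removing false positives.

No threshold on those data can do the job, because your control contains the target and may respond to compounds that really bind it. Even if the tags seem fixed in place within one molecule, GST dimerises, and a ligand might change signal passing between molecules.

Hold every hit provisionally and add a tag-only protein such as His-GST. Adjust the dual-tagged target to give the primary assay's signal, then match the tag-only control to it in concentration, antibodies and buffer. Collect dose responses in all three assays and inspect the donor channel for interference.

Remove a hit if it inhibits the tag-only control at roughly its primary potency. If it spares that control but inhibits the dual-tagged target, keep it as a possible target binder. If it affects neither, keep it with its binding site unknown.

Test both retained groups against GST-free target by SPR or thermophoresis. This matters because the pattern rests on very little evidence, and aggregation or denaturation can mimic it. Finish with bait-normalised co-immunoprecipitation and a cellular activity assay.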